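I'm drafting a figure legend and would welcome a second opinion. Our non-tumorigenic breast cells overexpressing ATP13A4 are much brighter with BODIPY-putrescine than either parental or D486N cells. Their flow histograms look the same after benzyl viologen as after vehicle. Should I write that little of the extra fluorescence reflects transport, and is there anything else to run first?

That wording would dismiss real transport, which your mutant comparison already supports. Benzyl viologen inhibits native uptake in some cells but can miss uptake driven by overexpressed ATP13A4.

Repeat with the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG. Give all three lines 10 µM or vehicle for 30 minutes, add 1 µM probe for two hours, then wash and read. Look for a shrinking difference between wild-type and D486N cells, and confirm viability because overexpressers are sensitized. MGBG is nonspecific and may block only partly, so keep the mutant in your figure.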